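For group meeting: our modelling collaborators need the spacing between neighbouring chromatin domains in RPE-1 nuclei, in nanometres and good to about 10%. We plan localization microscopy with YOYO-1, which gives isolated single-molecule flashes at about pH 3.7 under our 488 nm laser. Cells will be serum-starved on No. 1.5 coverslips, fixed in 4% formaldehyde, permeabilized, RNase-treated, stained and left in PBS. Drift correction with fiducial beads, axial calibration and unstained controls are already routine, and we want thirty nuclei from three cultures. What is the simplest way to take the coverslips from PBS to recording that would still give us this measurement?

We could simply replace the PBS with pH 3.7 buffer and record, and we would probably get good flashes. Our collaborators, though, need distances as they were before that exchange. Acid changes the charges on chromatin proteins and begins to destabilize base pairing, which is probably part of why the dye binds only transiently. Formaldehyde leaves a crosslinked network that can still swell or contract, especially after permeabilization and RNA removal. An abrupt drop could therefore shift the spacing by an appreciable part of our 10% allowance.

Would our existing controls notice? Beads track movement of the coverslip, axial calibration checks the optics, and unstained cells reveal background. None reports deformation inside a nucleus. Thirty nuclei from three cultures would all share the same distortion, so good agreement among them would offer no reassurance.

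Salt is another thing the exchange could alter. Moving from PBS into a dilute acid buffer would reduce electrostatic screening as well as pH, but we can avoid that cheaply by matching ionic strength. Chemical damage worries us less, since wholesale histone extraction takes much stronger acid and depurination should be limited during a short session at room temperature. Letting glucose oxidase acidify the sample would give a gentle descent, although the pH would keep drifting while we record. Buffered steps give us a defined endpoint.

So we will lower the pH on the stage in several steps over roughly half an hour, using buffers matched to PBS in ionic strength, and record once it settles at 3.7. Going slowly should reduce the shock but cannot guarantee unchanged dimensions. On the first coverslips we will therefore take low-power stacks of the same nuclei in PBS and at the endpoint, comparing width, height and distances between bright chromatin landmarks, and proceed if they agree within about 3%. That cannot exclude rearrangement below the diffraction limit, but we are moderately confident it will catch distortion large enough to mislead the model.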